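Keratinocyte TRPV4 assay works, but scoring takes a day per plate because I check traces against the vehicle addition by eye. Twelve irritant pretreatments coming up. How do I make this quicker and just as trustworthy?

Turn your vehicle comparison into a script. Export traces to R and calculate the peak rise in equal windows after vehicle and agonist, each from its preceding baseline. Start by calling responses positive above both three baseline standard deviations and the mean + 3 SD of that well's vehicle rises. Cap the latter at a fixed value between untreated vehicle noise and clear agonist responses: if an irritant makes cells respond to pipetting, an uncapped cutoff rises and hides responders.

Tune this on one plate you've already scored, check agreement on two others, then freeze the rule. Afterward, review only borderline traces and a random 20 per plate, blinded.

Irritants may raise resting calcium or kill cells, so report baseline, vehicle responses above the cap and cell counts by pretreatment. If vehicle responders are common, confirm specificity with a TRPV4 antagonist. Include untreated controls on every plate and summarize by independent culture. If nearly everything responds, compare amplitude or area under the curve instead.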